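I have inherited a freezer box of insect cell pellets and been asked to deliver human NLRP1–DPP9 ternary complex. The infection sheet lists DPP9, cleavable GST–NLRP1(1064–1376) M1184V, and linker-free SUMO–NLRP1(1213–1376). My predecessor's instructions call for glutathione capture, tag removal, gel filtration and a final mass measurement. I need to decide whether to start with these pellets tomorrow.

I would worry if FIIND were the only UPA source, since it stays assembled after cleavage and yields a weak binary complex that copurifies convincingly, then dissociates. But the third entry on this sheet is UPA itself, and the cells' SUMO proteases will expose its native end. The free subunit is already provided, so I can follow the instructions unchanged.

At the usual SEC–MALS step, I will look for a leading peak around 250–265 kDa. Not every lab gets the same outcome, so I will confirm that before handing anything over.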